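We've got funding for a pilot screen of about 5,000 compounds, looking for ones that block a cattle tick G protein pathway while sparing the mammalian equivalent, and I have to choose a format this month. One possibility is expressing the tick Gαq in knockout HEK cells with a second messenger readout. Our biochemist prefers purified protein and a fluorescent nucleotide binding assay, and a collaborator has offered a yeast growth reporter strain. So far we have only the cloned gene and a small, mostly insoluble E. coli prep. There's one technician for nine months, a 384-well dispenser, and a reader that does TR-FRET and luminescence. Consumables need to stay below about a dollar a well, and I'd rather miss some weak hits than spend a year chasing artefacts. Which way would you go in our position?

I'd use Gαq/11 knockout HEK cells with a TR-FRET IP1 readout, which suits your equipment and avoids purification.

1. Spend two months establishing tick and mammalian Gαq, cotransfecting M3 and the chaperone RIC-8A together from the start, since nematode Gαq can stay silent with either alone. This varies between labs and may not hold for ticks, so compare both, each and neither against matched controls lacking Gαq. Freeze bulk-transfected batches and aim for Z′ above 0.5.
2. Screen at 10 µM against carbachol at EC80, about 16 plates. Get a quote for low-volume IP1 reagents first. NFAT luciferase is cheaper but gives more false hits.
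3. Retest hits against both proteins, check viability and fluorescence interference, then run concentration curves with fresh powder. The matched mammalian assay removes most receptor and downstream hits.

If there's no usable window by month three, try the yeast, which is cheap but needs functional coupling and can exclude compounds. Save purified protein for confirming mechanism, since yours is insoluble and Gαq exchanges nucleotide poorly unaided.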